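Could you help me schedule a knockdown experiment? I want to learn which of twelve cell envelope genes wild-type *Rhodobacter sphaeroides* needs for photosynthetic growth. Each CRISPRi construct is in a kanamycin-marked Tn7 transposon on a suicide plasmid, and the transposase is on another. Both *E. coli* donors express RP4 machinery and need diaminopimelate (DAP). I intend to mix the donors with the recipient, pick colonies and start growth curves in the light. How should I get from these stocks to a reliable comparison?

Your growth curves depend on getting the strains, so change the mating first by adding a conjugal helper. In the wild-type background where this is established, two donors alone can produce no colonies, although both express RP4 machinery. The helper recovers integrants, for reasons still unknown, and costs one more culture.

These quantities work for *Novosphingobium aromaticivorans* and are where I would start with your organism.

1. Grow the recipient, the donors and a DAP-requiring helper carrying pEVS104. Give the *E. coli* 300 µM DAP. Include a donor with a non-targeting guide.
2. Bring each culture to OD600 3. For each construct, combine 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
3. Spin at 4,000 × g, spot the cells on agar with DAP and no antibiotic, and leave for 4 hours at 30°C.
4. Resuspend in 1 mL and spread on kanamycin plates lacking DAP, which eliminates the *E. coli*.
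5. Verify each insertion by junction PCR.
6. If you get too few colonies, introduce the replicating plasmid pTNS++ into the recipient so that it already expresses tnsABCD. Grow it with 25 µg/mL spectinomycin, then mate in the transposon and verify as above. Recovery is substantially better than with your original scheme, perhaps because transient transposase expression is too low or because only one plasmid must now enter. It may not beat the helper and takes more construction, so hold it in reserve.
7. Cure any integrants made with pTNS++. Streak without antibiotic, grow single colonies in antibiotic-free liquid for 24 hours, plate, and patch for spectinomycin sensitivity. Expect roughly a third to lose the plasmid.
8. Grow independent confirmed clones in the light, with and without inducer, and compare each knockdown with the non-targeting control. Run matching aerobic cultures in the dark to distinguish general growth defects.

Book the illuminated incubator for after the PCR checks, and start the helper culture alongside your very first donors.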